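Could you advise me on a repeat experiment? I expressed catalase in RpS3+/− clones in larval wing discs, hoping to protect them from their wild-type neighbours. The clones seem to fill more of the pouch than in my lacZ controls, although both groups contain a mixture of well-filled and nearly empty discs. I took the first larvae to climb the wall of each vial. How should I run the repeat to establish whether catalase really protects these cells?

Separate male and female larvae before you dissect, then compare catalase with lacZ within one sex and one heat-shock batch. Minute clones fill much less of the pouch in males, so your nearly empty discs may be male, and extra females in the catalase group could explain the apparent rescue.

Calculate loser area over pouch area. To test protection, also score the apoptotic fraction of losers within about 8 µm of winners, using full-depth stacks. That fraction shows no detectable sex difference and measures competitive death, which coverage alone cannot do.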